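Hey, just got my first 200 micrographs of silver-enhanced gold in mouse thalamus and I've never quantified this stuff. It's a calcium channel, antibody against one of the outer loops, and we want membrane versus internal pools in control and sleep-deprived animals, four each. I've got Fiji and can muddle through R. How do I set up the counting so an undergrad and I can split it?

Have both of you record particle positions and membrane outlines in Fiji, then let R classify the particles by distance. That removes most of the judgment calls and lets you change the cutoff without recounting. First have someone code the filenames, and give each counter a random half of every animal's images so that counter differences can't masquerade as sleep effects.

Calibrate the scale, trace each profile with the polygon tool, mark particle centers with the multipoint tool, and save the ROI Manager set for every image. Export coordinates, areas and perimeters with image, profile, compartment and counter IDs. Include unlabeled profiles. In R, the sf package gives each particle's distance to the outline, provided you convert the polygon to its boundary first (otherwise everything inside scores zero).

I'd call a particle membrane-associated if its center is within 30 nm on either side, and internal if it is deeper inside. Your epitope is extracellular, but antibody reach and silver growth blur its position, so keep both sides. Flag particles between two apposed membranes as ambiguous, count fused grains once, and exclude profiles with smeared membranes. Later, check that the conclusion survives cutoffs of 20 and 40 nm and dropping the ambiguous particles.

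Train together on ten images, write down the rules, then independently score the same twenty. Aim for membrane fractions within about five percentage points before splitting the rest, and keep 10% overlap to catch drift.

Aim for at least 200 particles per animal, and report membrane fraction, particles per micrometer of membrane and internal particles per square micrometer. Your sample size is four per group, so plot every mouse and compare animal values with a Welch t test and confidence interval. Only large shifts will be detectable.

Before starting, check that the fields were sampled systematically at similar tissue depths, since labeling fades within a few micrometers. If they were picked for attractive gold, use them for training and collect a fresh set.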